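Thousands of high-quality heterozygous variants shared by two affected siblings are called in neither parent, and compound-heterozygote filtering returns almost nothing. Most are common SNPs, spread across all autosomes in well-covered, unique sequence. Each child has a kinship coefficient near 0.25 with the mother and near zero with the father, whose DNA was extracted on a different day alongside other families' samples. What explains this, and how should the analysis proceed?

The sample labelled as the father almost certainly does not come from the children's biological father. Given the separate extraction, a sample swap is the leading explanation. The unexplained variants are ordinary paternal alleles, and compound-heterozygote filtering fails because it requires one variant from each parent. Misattributed paternity or donor conception would look the same, so kinship alone cannot establish a laboratory error.

Check the sample's genetic sex and contamination, then compare it with everything in its extraction and sequencing batches using Somalier or KING. A male with kinship near 0.25 and almost no opposite homozygotes with both children is probably the real father. Confirm that the children are full siblings, and hold the batch's reports, since another family may be affected.

Verify any swap by fingerprinting the original blood or a fresh specimen, then repeat joint genotyping and filtering. If a fresh specimen is also unrelated, refer to the clinical team under your consent policy, and avoid raising paternity before then.

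Meanwhile, analyse the mother and children with the father marked as missing. Look for genes where both siblings share two rare variants, only one of them maternal, and retain homozygous, X-linked and shared dominant candidates. Discard the current de novo calls and treat phase as provisional.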